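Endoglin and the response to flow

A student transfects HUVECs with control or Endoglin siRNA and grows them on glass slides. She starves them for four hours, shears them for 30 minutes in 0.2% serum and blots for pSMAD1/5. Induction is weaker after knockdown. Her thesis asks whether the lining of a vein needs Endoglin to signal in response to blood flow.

Such blots arise because flow signaling uses serum BMP9/10, and scarcity makes a ligand-capturing co-receptor look essential. Blood is ligand-rich, so make unstarved cells in 20% serum the main condition, including static controls. Apply 1 and 30 dyn/cm², ramping up for long high-shear runs, and lyse at 30 minutes and 24 hours. Compare knockdown with control within each condition. Expect no detectable early difference and higher pSMAD1/5 after a day. Claim a requirement only if the deficit survives in rich medium. This pattern remains unconfirmed in vessels.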